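When you culture primary human mesenchymal stromal cells (MSCs) to image migrasomes, fibronectin is the usual coating, because migrasomes grow on the retraction fibres that crawling cells leave behind. Yet at 24 hours, poly-L-lysine (PLL) gives more migrasomes per cell than fibronectin, laminins, collagen IV or bare glass. Use PLL when you want more migrasomes per cell to image.

MSCs do not have to migrate to make migrasomes. In time-lapse imaging on fibronectin, you can see a stationary cell pull back its edge and leave fibres on which migrasomes develop. On PLL, most migrasomes come from this kind of retraction, whereas on laminin-411 most form behind migrating cells, though the evidence for that contrast is anecdotal.

One guess at why PLL gives more is that it holds cells and fibres more firmly, so more migrasomes form or stay attached. It could instead produce more retraction or longer fibres, giving migrasomes more places to grow. The coating advice holds either way.

1. Coat glass with PLL at 5 µg/cm². On your first run, also plate the same cells on fibronectin at 5 µg/cm².
2. Fix at about 24 hours rather than waiting for migrasomes to accumulate. On fibronectin, migrasomes per cell fall between 24 and 72 hours while detached ones increase. The best time on PLL isn't established.
3. Stain with fluorescent wheat germ agglutinin and look for swellings along retraction fibres, at their branch points and at their tips. To confirm their identity, also stain for the migrasome marker TSPAN4, using the fibronectin sample as a positive control.
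4. Count the lectin-stained migrasomes on at least 50 cells per coating, and repeat the comparison in an independent culture.

The PLL advantage holds for bone marrow MSCs from healthy young adults, at passages 3–5, on glass in low-glucose DMEM with 10% serum. It isn't established for other cells, plastic, serum-free medium or other PLL doses. It is also a gain in migrasomes present at fixation, so it does not tell you how many you can harvest or whether they function in the same way.

Keep fibronectin if you need trails behind migrating cells, or for chemoattraction and uptake assays, which work on fibronectin and aren't established on PLL. For imaging more migrasomes per cell, use PLL and fix at 24 hours. Return to fibronectin if PLL does not give the higher count with your cells.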